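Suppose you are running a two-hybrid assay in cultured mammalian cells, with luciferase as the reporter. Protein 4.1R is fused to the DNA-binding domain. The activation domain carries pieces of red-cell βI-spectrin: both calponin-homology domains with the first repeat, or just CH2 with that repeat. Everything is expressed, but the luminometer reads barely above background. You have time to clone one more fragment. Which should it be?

Choose one that starts inside CH2. Both existing fragments carry that domain's first helix, which can suppress binding, and they carry it whichever host or reporter you use. Dropping CH1 leaves this brake in place. So find the helix on a structure, begin immediately after it, and keep everything through the first repeat. A faint interaction can become strong. Measure it beside the intact-CH2 version, so that the helix is the only difference. And since an opened fold can be sticky, include bait point mutants and a similarly shortened paralogue.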